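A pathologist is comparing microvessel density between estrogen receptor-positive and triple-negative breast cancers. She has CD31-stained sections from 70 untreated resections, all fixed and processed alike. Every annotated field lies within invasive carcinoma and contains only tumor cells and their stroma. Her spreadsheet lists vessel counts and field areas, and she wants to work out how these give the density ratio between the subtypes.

Use CD31 counts divided by area. Observed density equals true density times (1 − m), where m is the fraction missed. The observed ratio therefore equals the true ratio times (1 − m₁) / (1 − m₂).

In normal lobules, m can be large because capillaries may show CD36 without detectable CD31, which calls for counting either marker. These fields contain only carcinoma, whose vessels are generally CD31-positive. Both missed fractions should be small, so the multiplier is about one.

Marker findings vary between laboratories, so check a few fields for unstained vessels.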